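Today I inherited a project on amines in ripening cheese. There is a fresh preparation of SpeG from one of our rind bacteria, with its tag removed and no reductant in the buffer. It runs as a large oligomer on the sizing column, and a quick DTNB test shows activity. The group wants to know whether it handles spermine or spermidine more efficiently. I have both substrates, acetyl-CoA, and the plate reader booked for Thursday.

My habit would be to make one dilution in plain buffer and use it to start every well. With SpeG, that could put efficiency about three orders of magnitude too low and give me a misleading spermine sigmoid. Its substrate also binds an allosteric site between subunits, apparently readying it for catalysis. I therefore need two separate sets of dilutions, each always containing its own polyamine, and acetyl-CoA must go in last.

My buffer will be 70 mM Bicine pH 8.0, 40 mM NaCl, and 0.01% Triton X-100, without albumin, which could get acetylated. Today I will freeze aliquots at −80°C at 100 µg/mL with 4 mM polyamine.

On Thursday I will make 40× stocks in 0.4 mM polyamine, trying 40 nM monomer for spermine and 100 nM for spermidine. Each gets diluted twentyfold into double-strength polyamine, spanning up to 1.5 mM final. I must count the extra 10 µM final from the stock. Then 50 µL portions sit in the wells. The necessary wait is unknown, so I will try longer ones until the rate holds steady.

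Only then do I add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Five minutes at 22°C is my maximum, and I will cut time or enzyme to stay near 10% consumption. I will stop with 100 µL of 6 M guanidine-HCl, then add 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Readings at 412 nm need matched enzyme-free blanks and thiol standards.

I will fit rate against concentration S using v = Vmax·Sⁿ/(Kⁿ + Sⁿ), with n free and then fixed at 1. If the half-saturating value K is millimolar, or spermine looks sigmoidal, I will recheck my handling.

I cannot assume this homolog benefits, and the mechanism is unproven. I will include unprimed enzyme with everything else matched, and record the addition order for both.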